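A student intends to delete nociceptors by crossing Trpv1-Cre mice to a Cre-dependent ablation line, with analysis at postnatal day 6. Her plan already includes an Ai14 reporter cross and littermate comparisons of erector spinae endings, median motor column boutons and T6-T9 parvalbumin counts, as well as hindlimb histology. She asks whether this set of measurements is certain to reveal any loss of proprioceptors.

The design examines the right cells, but it does not guarantee detection. Trpv1-Cre recombines in a subset of proprioceptors that innervate back muscles and contact the median motor column, with little or no input to limb motor neurons. Hindlimb histology therefore misses them, and lumbar totals dilute them among other proprioceptors.

Moving to T6-T9 does not necessarily solve the counting problem. Back-type neurons predominate there, yet only about one proprioceptor in twenty expresses Trpv1 at embryonic day 15.5. Cumulative recombination may be higher, but the share that an ablation kills is unsettled, and the sensitivity of the counts is unproven. A normal thoracic total could conceal a real loss.

The student should score the reporter first, finding labeled parvalbumin neurons in the ganglia and labeled VGLUT1 boutons on ChAT-positive motor neurons. She should then read the muscle, bouton and ganglion comparisons together, with a confidence interval for each difference. She should proceed with the full plan and, if the groups match, report that no loss was detected in those measures.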